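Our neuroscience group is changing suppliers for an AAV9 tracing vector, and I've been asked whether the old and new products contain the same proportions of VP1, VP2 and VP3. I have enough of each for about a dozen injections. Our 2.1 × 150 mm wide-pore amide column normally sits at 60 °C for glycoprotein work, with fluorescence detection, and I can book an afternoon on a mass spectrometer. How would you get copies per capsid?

Settle the column temperature before comparing suppliers. In amide-HILIC, heating weakens retention and can merge VP1 into VP2. For AAV2, working at 60 °C can roughly halve the apparent VP1:VP2 ratio, although three peaks remain visible and replicates look excellent. Support for the cooler setting is limited even for AAV2, so you need to establish what AAV9 does.

1. Begin at 25 °C, with 0.1% difluoroacetic acid in both water and acetonitrile. Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Extend or shift the gradient if needed, since cooling delays elution.

2. Identify the peaks. The AAV2 order is VP3, VP1, VP2, but confirm yours by mass. Give any small peak between VP3 and VP1 its own integration window, as it is probably modified VP3.

3. Inject one product at 25, 45 and 60 °C. If VP1 and VP2 move in opposite directions while their total holds steady, they are overlapping. Select the best VP1/VP2 resolution, checking recovery and running blanks for carryover.

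4. Measure both products at that temperature. Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is peak area and W is that AAV9 protein's tryptophan count. This approximately corrects for differences in brightness, but it cannot recover area assigned to the wrong protein.

5. Use your spectrometer booking for deconvoluted intact MS. Add the extracted ion areas of each protein's proteoforms and scale the three totals to sum to 60. Mass distinguishes proteins that coelute, although MS ratios can also drift with column temperature.

6. If the pair remains unresolved and you get no independent check, compare suppliers on combined VP1 plus VP2.

Describe the results as estimates under matched conditions, because neither detector establishes absolute composition.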